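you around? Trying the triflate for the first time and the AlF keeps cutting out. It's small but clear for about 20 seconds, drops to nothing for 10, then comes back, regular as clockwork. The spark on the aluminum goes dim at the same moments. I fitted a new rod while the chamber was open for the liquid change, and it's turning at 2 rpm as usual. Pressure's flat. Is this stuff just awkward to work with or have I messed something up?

It's almost certainly the new rod. Your 30 second cycle is exactly one turn at 2 rpm, and the dimming spark puts the trouble at the ablation step, before the triflate is involved. Most likely the rod is off-center or slightly bent, so it wanders out of the beam for part of each turn.

Block the laser and watch a couple of turns through a viewport against a fixed edge. If it wobbles slightly, try centering the spot on the rod, which may save you venting. If that fails or the wobble is large, vent, roll the rod on something flat to check it's straight, and reseat it. Check that the coupling is tight and the rod runs true before pumping down.

If it already runs true, suspect oxide or grease along one side. Let the laser clean it for 10 to 20 turns, with the liquid shielded if possible, and the gaps should shrink. If they don't, polish it with fine abrasive and wipe it with solvent, or put the old rod back.

For a quick look today, you can keep just the shots from the bright part of each turn, but retake anything quantitative. Once the spark is steady, run your usual reference liquid before deciding how weak the triflate really is. Expect it to stay small: imidazolium triflates give roughly a tenth as much AlF as the matching bistriflimides, probably because of competing reactions, so allow extra averaging.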